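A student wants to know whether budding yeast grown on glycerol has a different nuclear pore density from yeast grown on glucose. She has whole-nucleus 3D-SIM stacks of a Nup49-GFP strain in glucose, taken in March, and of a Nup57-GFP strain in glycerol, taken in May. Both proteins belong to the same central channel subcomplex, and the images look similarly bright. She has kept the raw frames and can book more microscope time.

**Question 1. What must she image to learn the effect of the carbon source?**

She needs one strain in both media, side by side, in several independent experiments, with cells matched for cell cycle stage. Her present comparison changes medium, marker and session together. Different nucleoporins can yield consistently different counts despite equal brightness and a shared subcomplex, and even one marker varies between replicates. Adopting Nup57-GFP requires its own replicated glucose baseline, with Nup49-GFP imaged alongside. That also reveals any offset in budding yeast, which matters because the evidence comes from limited work in fission yeast.

**Question 2. How does she turn the stacks into a comparison?**

She records the brightest voxel, masks a spheroid 320 nm wide and 625 nm deep around it, and repeats down to 25% of that nucleus's maximum. After inspecting the detections, she freezes the settings. She fits a convex hull, dropping at most 10% of spots if this puts a larger fraction on the hull. Lobed nuclei will be poorly represented. Density is count divided by hull area.

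She then divides every density by the same strain's glucose mean from the same experiment and reports these ratios across replicates. A second marker confirms the effect if its ratios agree, even when its counts differ. Basket proteins missing from many pores are unsuitable.

**Question 3. What should she check before interpreting a change?**

Neighboring pores merge, hiding roughly 10–30% at 4–7 randomly placed pores per square micrometer. She should analyze simulated nuclei with known pore numbers and her microscope's blur and noise, then divide counts by the fraction recovered. Corrected counts still need the marker stated.

She should also divide background-subtracted nuclear fluorescence from unreconstructed images by surface area. If this holds steady while spots decline, pores may be clustering, a loss that random simulations understate. Finally, she can test whether both markers detect the same pores by labeling them in different colors in one strain and matching spots within 250 nm.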